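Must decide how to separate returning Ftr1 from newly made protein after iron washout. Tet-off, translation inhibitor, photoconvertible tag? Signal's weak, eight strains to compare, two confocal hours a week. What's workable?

I'd use Tet-off, with most measurements made off the confocal. It keeps your bright tag, scales to eight strains and removes the native promoter's induction by iron washout. Cycloheximide can block recycling of the permease Fur4 and might do the same to Ftr1, so a failure to return would be uninterpretable. Photoconversion marks old protein most directly, but the converted signal will probably be too dim and too slow to collect.

Pilot wild type first. Express Ftr1 in low iron so that its partner Fet3 is available, then add doxycycline at 2 to 5 µg/mL about an hour before the iron pulse and keep it present throughout. Use the shortest pulse that clears the rim, wash into medium with about 100 µM of the iron chelator BPS, and sample at 0, 30, 60 and 120 minutes. Include continued-iron and no-doxycycline controls, and confirm by RT-qPCR that the transcript is gone before washout.

For the full comparison, stop samples in ice-cold azide and fluoride, 10 mM each, and image them together, after checking that holding preserves the pattern. Four strains at three points (before iron, after iron and recovered) should fit one session. Try widefield too, as it often does well with dim yeast.

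If Tet-off is leaky or weak, use GAL with glucose shutoff, accepting the carbon shift. Save photoconversion for confirming one or two key strains.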